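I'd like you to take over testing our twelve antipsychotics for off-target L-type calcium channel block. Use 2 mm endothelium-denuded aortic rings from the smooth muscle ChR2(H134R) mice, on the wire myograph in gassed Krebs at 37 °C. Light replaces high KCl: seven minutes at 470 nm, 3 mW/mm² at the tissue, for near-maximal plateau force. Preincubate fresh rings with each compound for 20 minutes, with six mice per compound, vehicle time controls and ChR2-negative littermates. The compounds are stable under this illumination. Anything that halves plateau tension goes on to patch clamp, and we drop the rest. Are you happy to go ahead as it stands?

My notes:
Anything that fails this screen gets discarded, so I care most about ways a real blocker could look inactive. Antipsychotics also hit adrenergic and serotonin receptors, but there is no added agonist here and the endothelium is gone. Some inhibit calmodulin, and some might block the opsin itself. Those would give false hits, which patch clamp will sort out, so I can live with them.

Seven minutes of blue light could warm the tissue or relax it directly. At this intensity in a temperature-controlled bath I expect little heating, and the vehicle rings get identical illumination. The littermates will expose any contraction unrelated to the opsin, and compound photostability is already settled.

What bothers me is treating light as equivalent to KCl. Potassium depolarises the muscle without supplying a calcium pathway of its own, so the resulting force depends heavily on L-type channels. ChR2 is a nonselective cation channel that passes calcium as well as sodium, and H134R gives a larger sustained current than the wild type. Calcium is a small share of that current, but these are tiny cells being driven hard for minutes. Enough could enter through the opsin to support contraction directly, while L-type channels partly inactivate during the prolonged depolarisation. Working near maximal force would further hide the loss of their contribution. Even complete L-type block might then leave more than half the plateau standing. None of the listed controls would reveal that, and six mice per compound would only make the misleading negatives more convincing.

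I don't know how the calcium entry divides in these rings, but I think the risk is substantial, and I won't start the twelve as written. First I'll test a fully blocking concentration of a light-tolerant L-type antagonist, such as verapamil, against light and high KCl in paired rings from a few mice. If it nearly abolishes both plateaus, the optical screen goes ahead. If much of the light response survives, I'll screen with KCl.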